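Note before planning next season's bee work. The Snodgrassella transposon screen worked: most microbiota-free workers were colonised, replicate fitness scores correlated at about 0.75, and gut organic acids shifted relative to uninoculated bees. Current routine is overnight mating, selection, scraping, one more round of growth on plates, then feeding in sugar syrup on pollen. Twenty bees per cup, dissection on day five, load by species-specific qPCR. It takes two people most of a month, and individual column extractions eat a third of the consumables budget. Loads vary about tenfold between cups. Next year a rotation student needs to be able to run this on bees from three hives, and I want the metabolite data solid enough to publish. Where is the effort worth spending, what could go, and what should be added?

The screen works, so my effort should go into library purity, even dosing, cup replication and the metabolite measurements.

1. I'll drop repeat matings, freezing one large mapped library in single-use aliquots. Each run gets one short, standard recovery and a sequenced input. An E. coli donor can survive selection without diaminopimelic acid (DAP), so I'll plate the inoculum on LB in air, with and without DAP. If it's clean, the extra plate growth goes. Otherwise, I'll add another counterselection and recheck purity and diversity.
2. Uneven intake probably explains the tenfold spread. I'll fix the inoculum density, plate for counts and trial hand-feeding 5 µl per bee. If that barely helps, pollen feeding stays, with fixed amounts.
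3. Cups are my replicates, so I'll start with four inoculated and four control cups per hive, about ten bees each, in staggered batches containing every hive. Resampling this year's data should show how many guts preserve library coverage.
4. Bead beating with plate-based magnetic cleanup can replace columns after a side-by-side test. I'll pool by cup for fitness, keeping individual qPCR and day five sampling.
5. Metabolites need weighed, snap-frozen hindguts, labelled internal standards, calibration curves, blanks, pooled quality controls and randomised run order. Splitting each homogenate gives me matching loads.
6. I'll add pure wild-type cups to show Snodgrassella itself causes the shift, use one batch of irradiated pollen, and screen with universal 16S qPCR, since stray fermenters also change acids. Surviving donor could too, unseen by Snodgrassella qPCR, so I'll run E. coli qPCR on existing and new extracts, confirming positives with donor markers and fresh gut cultures.

Before the season, I'll make the library myself and have the student rehearse one small batch from the written protocol.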